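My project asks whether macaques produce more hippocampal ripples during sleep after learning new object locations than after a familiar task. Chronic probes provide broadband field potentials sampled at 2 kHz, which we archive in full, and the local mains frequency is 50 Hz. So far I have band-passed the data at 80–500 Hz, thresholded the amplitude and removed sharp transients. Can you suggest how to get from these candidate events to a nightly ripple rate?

Start by finding where each candidate really peaks in the archived broadband signal, allowing answers below 80 Hz. The hippocampus also generates gamma, and a short, large gamma burst spills enough power into your passband to cross threshold. It looks nothing like a sharp transient, so your cleanup leaves it in. If learning changes gamma, you could mistake that for a ripple effect.

Work through each night as follows.

1. Use the band-passed Hilbert envelope to note when each event is maximal and how long it stays above half that height.

2. Retrieve the unfiltered potential for half a second on either side. Compute the Stockwell transform, which slides a Gaussian-windowed Fourier analysis along the trace with a standard deviation of 1/f seconds.

3. At the envelope maximum, identify the high-frequency power peak over 60–500 Hz. Also examine the spectrum above that range, where a peak suggests a leftover artifact.

4. Locate the deepest valley between 40 Hz and the peak, and the first local maximum below the valley in frequency. Throughout the half-height interval, the valley-to-peak power ratio should stay under 0.8, and the ratio of the peak to that slower maximum should stay over 0.5. These limits have only slight backing, from human epilepsy work, so set yours using hand-scored macaque events and your power scaling.

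5. Keep separate channel rates for gamma under 80 Hz, ripples from 80 to under 250 Hz, and fast ripples at 250–500 Hz. Flag events with two peaks.

6. Make a histogram of frequencies for each monkey. A heap at the bottom edge suggests clipping of the range, so reduce the 60 and 40 Hz limits if hum allows. For close calls, raw cycles more than 12.5 milliseconds apart indicate gamma.

Compare ripple rates per minute of sleep between tasks, and report the gamma share for both, since it cannot be assumed equal.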